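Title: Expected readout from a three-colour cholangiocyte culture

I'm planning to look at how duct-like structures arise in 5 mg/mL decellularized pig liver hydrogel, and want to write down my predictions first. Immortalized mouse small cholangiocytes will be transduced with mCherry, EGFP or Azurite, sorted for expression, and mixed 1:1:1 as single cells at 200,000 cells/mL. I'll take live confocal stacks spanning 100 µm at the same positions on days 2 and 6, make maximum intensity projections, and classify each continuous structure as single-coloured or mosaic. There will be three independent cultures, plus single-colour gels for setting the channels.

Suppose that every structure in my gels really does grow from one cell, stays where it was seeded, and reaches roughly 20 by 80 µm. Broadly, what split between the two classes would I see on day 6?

My first concern is that a projection discards depth, so separate clones lying above one another could look like one mosaic duct. At 200,000 cells/mL, a 100 µm stack holds about 20 founders per square millimetre. At 20 by 80 µm each, their structures cover only about 3% of the image. Elongated shapes touch more readily than that suggests: with random orientations, each has a collision area of roughly 0.01 square millimetres, giving about 0.2 overlapping neighbours. Two thirds of those differ in colour, and each merged pair counts once, so I get roughly 7% false mosaics.

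Could the materials add colour themselves? Leftover lentivirus could double-label cells, but little should survive culture, washing and sorting. Liver matrix can autofluoresce, especially in blue and green, but the single-colour gels will reveal that along with any bleed-through. Slow gelation could let cells settle into a crowded plane, although the assumption that they stay where seeded excludes this.

I would therefore predict overwhelmingly single-coloured structures on day 6, roughly 90 to 95%, with about 5 to 10% scored as mosaic through chance overlap or contact. Most of those should separate into distinct clones in the original z-slices. Projection alone would not produce a largely mosaic culture at this density and size.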